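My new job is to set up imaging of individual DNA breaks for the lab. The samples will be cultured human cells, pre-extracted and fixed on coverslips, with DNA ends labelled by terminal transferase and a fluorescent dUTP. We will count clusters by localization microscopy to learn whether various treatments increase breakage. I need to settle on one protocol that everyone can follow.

First I need to decide what counts as good labelling. My instinct says more spots, and with a bulky dye-dUTP in cells like ours, the reported way to get more is a long incubation with little natural dNTP. I have no figure for the size of that effect, and no assurance that the additional spots are breaks. If I optimize the total, I could hand everyone a protocol that is good at producing background. The number I want is damaged minus untreated.

I do have somewhere to begin. After fixing and permeabilizing, I will put 4 µL TdT into 94 µL reaction buffer, both from the Click-iT TUNEL kit, and bring AF568-5-dUTP to 50 µM and dNTPs to 10 µM. That last amount is ambiguous between each nucleotide and all together, so I will start with all together. Coverslips will sit in a humid box at 37 °C for 12 hours. This recipe responds to real breaks in one human cancer line at least, which justifies trying it without making it the best.

Before tying the lab to overnight reactions, I need eight coverslips per run. Three will get 100 nM camptothecin for an hour, and three will stay untreated. One damaged and untreated pair gets the starting recipe, another gets just one hour, and the last gets 100 µM dNTPs. The remaining two coverslips get no TdT, one for each duration.

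I will hold the thresholds constant, count clusters per nucleus, and subtract within each pair. Damage can produce nicks as well, so anyone asking specifically about double-strand breaks will need to co-stain Ku.

If the starting recipe clearly gives the biggest difference and little signal without enzyme, it stays. Failing that, I will take the biggest difference that has a low enzyme-free count, with ties going to the faster reaction. I will write that condition into the protocol, and require every result to be reported against untreated cells labelled in the same run.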